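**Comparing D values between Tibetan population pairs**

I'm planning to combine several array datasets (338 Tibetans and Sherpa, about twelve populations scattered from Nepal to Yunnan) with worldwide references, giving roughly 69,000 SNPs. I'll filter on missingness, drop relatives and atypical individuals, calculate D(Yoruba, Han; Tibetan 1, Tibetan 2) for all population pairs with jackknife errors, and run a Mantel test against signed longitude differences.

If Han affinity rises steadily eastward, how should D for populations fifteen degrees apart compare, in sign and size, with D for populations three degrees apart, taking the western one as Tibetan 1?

If this analysis gave a misleading gradient despite clean filters and small jackknife errors, I would look first at which populations were sampled. The jackknife measures variation along the genome, and removing atypical individuals won't catch a uniformly atypical population. One unusually Han-like sample from Yunnan would enter eleven of your 66 pairs, including many of the widest.

That is unlikely to pass for a steady cline, though. Mantel permutations move whole populations, which accounts for their reuse, and a lone outlier would leave the other 55 pairs near zero. Plotting each population's D against longitude, with one fixed Tibetan reference, would make this obvious. Strong Sherpa drift is also little threat, because drift private to one population adds noise without shifting the expected numerator.

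That numerator is the average of (Yoruba − Han) × (Tibetan 1 − Tibetan 2) allele frequencies, so it measures the difference in Han affinity between the two Tibetan groups. These differences add along a cline, while the denominator barely changes among such close relatives.

With the western population as Tibetan 1, both values should therefore be positive under the ADMIXTOOLS convention, and D at fifteen degrees should be roughly five times D at three degrees if the rise is linear. Both will be small in absolute terms. Individual three-degree pairs may be indistinguishable from zero or slightly negative with 69,000 SNPs, while the distant pairs should be more consistently positive, with larger Z scores.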